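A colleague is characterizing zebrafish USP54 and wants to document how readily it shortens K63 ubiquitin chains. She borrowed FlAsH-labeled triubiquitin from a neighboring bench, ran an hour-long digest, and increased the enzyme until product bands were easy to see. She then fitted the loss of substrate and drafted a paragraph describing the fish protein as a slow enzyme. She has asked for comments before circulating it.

The description is premature, because the label may account for the slowness. FlAsH interferes with USP54, and increasing the enzyme produces visible bands while leaving that interference unnoticed. How strongly the fish protein responds is uncertain, so the existing rate cannot be rescued by scaling it.

Her quickest check is to digest unlabeled triubiquitin beside the borrowed material, with everything else equal, and stain with Coomassie. Reasonable starting amounts are 300 nM enzyme and 3 µM chains. The unlabeled reaction also supplies a provisional rate.

For the fluorescent measurement, she should replace the substrate. Its proximal ubiquitin should end in a short tail, substituted for the last glycine, whose only cysteine is coupled to TAMRA–maleimide. After quenching and removing excess dye, she should confirm that this version is consumed as quickly as unlabeled chains. Adjusting the amount of enzyme comes after that confirmation. She can then fit the uncleaved fraction to exp(−k_obs·t) and rewrite the paragraph around that apparent rate, stating the conditions.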